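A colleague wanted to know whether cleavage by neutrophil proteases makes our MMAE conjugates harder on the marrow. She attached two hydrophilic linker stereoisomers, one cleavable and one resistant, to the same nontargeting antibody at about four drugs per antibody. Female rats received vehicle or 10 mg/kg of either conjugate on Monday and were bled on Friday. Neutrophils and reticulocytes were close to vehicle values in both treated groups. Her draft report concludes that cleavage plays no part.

The reagents are well chosen, but the conclusion may be a false negative. Marrow injury just after one injection appears mainly to follow hydrophobicity, so two hydrophilic linkers can both look harmless. Injury related to cleavage seems to build with repeated dosing.

She should give vehicle or 10 mg/kg intravenously on days 1, 8, 15 and 22, preferably to five or six rats per group, and confirm similar antibody exposure. Neutrophils and reticulocytes should be counted before dosing on days 8 and 22, and again on day 29. The late difference between conjugates is the primary result. On day 29, she should also collect sternum and femur to grade myeloid and erythroid cellularity.

Counts that start together and later fall further with the cleavable linker, with matching histology, would support a role for cleavage without identifying the protease. Normal counts on day 8 are a reason to keep dosing before considering a higher dose. Evidence for this schedule is thin, and nobody knows whether fewer doses suffice, so she should keep all four.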